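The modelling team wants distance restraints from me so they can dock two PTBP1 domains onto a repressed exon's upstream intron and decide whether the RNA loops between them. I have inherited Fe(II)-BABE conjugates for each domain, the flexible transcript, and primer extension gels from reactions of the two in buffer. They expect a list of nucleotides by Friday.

Those gels could yield false restraints, because PTBP1 can also occupy weak pyrimidine patches on naked RNA. Before sending anything, I'll reprobe 0.1 µM RNA with 0.9 and 1.2 µM conjugate in 9% splicing-competent nuclear extract containing ATP (1 mM final) and creatine phosphate (20 mM final). Some radicals will be scavenged, but competing proteins probably remove enough stray binding to compensate. That benefit is thinly documented, so I'll check it against buffer alone. Only reproducible cuts at least twofold above a matched, mock-conjugated cysteine-free control after normalization will become restraints.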